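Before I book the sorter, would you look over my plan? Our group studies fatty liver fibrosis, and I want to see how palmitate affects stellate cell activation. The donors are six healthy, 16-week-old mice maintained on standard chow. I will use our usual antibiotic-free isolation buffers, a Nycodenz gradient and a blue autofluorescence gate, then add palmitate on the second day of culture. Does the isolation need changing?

Your isolation can stay as it is. Antibiotics in every buffer from digestion onward matter when donors have spent weeks on a choline-deficient, amino acid-defined, high-fat diet. Those livers can contaminate cultures, probably with gut bacteria, and also yield fragile, droplet-rich, green-autofluorescent cells that appear to be stellate cells. Your donors are healthy and eat chow, and the cells meet palmitate only after plating, so neither issue affects this isolation. Use your normal aseptic technique and enzyme strength, sort on blue fluorescence under 405 nm excitation, and include a vehicle control.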